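More RNA without more protein looks, on a quick reading, like regulation of translation. But in bacteria sampled just a doubling or two after inoculation, the untreated control may still contain protein made overnight. That inheritance could conceal a real increase caused by treatment.

My other reading concerned predatory bugs. Those recently given rich food eat far fewer inferior prey than those that never had it, probably because they have reserves. Both readouts seem to depend on life before the test.

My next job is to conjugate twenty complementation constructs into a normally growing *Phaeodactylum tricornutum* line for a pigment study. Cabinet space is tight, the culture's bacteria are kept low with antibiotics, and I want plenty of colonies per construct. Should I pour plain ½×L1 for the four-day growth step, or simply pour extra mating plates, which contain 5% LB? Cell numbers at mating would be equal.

Equal numbers make the options look interchangeable, but they differ in prior nutrition, whose effects can survive a transfer. My growth plate is the counterpart of the overnight flask and the bugs' last meal. Neither example says whether richer is better, and for that I need the diatom's known behaviour: plain plates would take more shelf space and give fewer colonies.

Pre-growth with 5% LB yields roughly twice the cells, and those give roughly twice the exconjugants at matched density, perhaps through altered physiology. The benefit holds in cultures with few bacteria, so fear of feeding them shouldn't decide this. I'll pour the extra LB plates, grow for four days at 18°C in the light, check a sample for overgrowth, and mate 200 µL per construct at 5 × 10⁸ cells/mL.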